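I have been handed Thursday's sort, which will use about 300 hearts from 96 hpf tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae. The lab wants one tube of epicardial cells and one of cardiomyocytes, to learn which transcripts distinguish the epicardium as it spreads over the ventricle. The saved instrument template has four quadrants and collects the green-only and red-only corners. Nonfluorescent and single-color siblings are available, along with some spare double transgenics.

The quadrant that worries me is the one going to waste. With these reporters at this age, some ventricular epicardium is dimly red. Taking only the green corner would lose those cells and probably tilt my sample toward the outflow tract. Epicardial markers would still look fine, since both regions express them.

I will put intact, stage-matched spares on the confocal first, with settings that detect faint mCherry. Projections would merge the epicardium with the muscle beneath, so I will score single sections, counting green-only and double-positive cells in each region. The evidence for this signal is limited and its cause is unknown, so I want to see it in our fish.

If those cells are epicardial, I will set boundaries with the control siblings and widen the live, EGFP-positive singlet gate to include them. Cardiomyocytes stay mCherry-positive and EGFP-negative.

Real doublets could still slip in. I will compare the sorted double-positive fraction with my imaging counts, then check for higher postnb, wt1a and aldh1a2 and lower sarcomeric transcripts than in the cardiomyocyte tube.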